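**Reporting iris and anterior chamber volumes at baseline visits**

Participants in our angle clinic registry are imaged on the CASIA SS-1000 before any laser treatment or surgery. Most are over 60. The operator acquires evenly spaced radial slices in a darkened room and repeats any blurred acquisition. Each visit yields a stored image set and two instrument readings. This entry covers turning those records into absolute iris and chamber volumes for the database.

1. **Open every slice, whatever the angle width.** Automatic boundaries typically leave out 7-10% of the iris, even on clean images, while enlarging the chamber by only about 1%. Repeat acquisitions carry the same bias.

2. **Pull the iris root out to the ciliary body junction.** Give this step the most care. Pigment blocks light here, so expect to edit nearly every slice. Tissue far from the axis also accounts for the most volume.

3. **Complete the rest of the iris.** Follow it to the pupil margin, which is easily confused with the lens, and to the outer border of the posterior pigment epithelium, which can be faint.

4. **Reset the angle recess at its true apex.** The software usually puts it back on the ciliary body, adding false chamber space.

5. **Adjust the front of the lens.** This surface bounds the chamber and needs attention more often in wide angles.

6. **Obtain a second reader's review.** Even experts are unsure where some roots end.

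7. **Recalculate both volumes.** Use V ≈ (π/N) Σ(A × r), summing across all 2N half-slices from N full-width slices. With area A in mm² and centroid-to-axis distance r in mm, V is in µL.

8. **Look at what changed.** The iris should usually gain a few microliters. A loss of iris volume, or a chamber change beyond a few percent, calls for another look at the tracing.

9. **Use an offset when only readings remain.** For comparable software, raise the iris by 3-3.5 µL and lower the chamber by 1%. Mark both as estimated, and try iris additions of 0-8 µL in later calculations to cover individual variation.

10. **Confirm that the offset applies.** Its support is limited to older adults with diabetes and one SS-1000 software version, and does not cover operated eyes or iridotrabecular contact. Elsewhere, hand-correct a subset and use its mean paired difference.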